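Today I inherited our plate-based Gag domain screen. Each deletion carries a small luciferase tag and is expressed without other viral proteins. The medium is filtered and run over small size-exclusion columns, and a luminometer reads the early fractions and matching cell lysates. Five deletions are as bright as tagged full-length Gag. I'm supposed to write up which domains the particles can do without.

A tag glows whether its Gag sits in a finished shell or in a clump on a vesicle, and both can elute early from these columns. Sucrose pellets can contain abundant Gag without recognizable particles, and I see nothing in our setup that excludes the same outcome. The evidence is too limited to predict how many hits are affected, so I'll check all five.

For the table, I'll divide each early-fraction signal by its lysate signal, divide by the full-length ratio and multiply by 100. That column will be called relative Gag release.

The assembly column has to wait for electron microscopy. I'll fix cells at the 48-hour harvest from separate transfections, including tagged full-length Gag and empty vector, and survey thin sections inside, at and beyond the plasma membrane. I need spherical buds and free shells of around 100 nm. Where a bright construct gives only dense patches, I'll concentrate its early fractions and image those too. No domain gets listed as unnecessary on luminescence alone.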